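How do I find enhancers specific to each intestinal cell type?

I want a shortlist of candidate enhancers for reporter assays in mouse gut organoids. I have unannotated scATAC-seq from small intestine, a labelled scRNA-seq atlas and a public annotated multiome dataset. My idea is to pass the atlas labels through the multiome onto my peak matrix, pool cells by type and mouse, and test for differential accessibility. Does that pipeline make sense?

It does, but I would change the features used for labelling. Wrongly assigned cells mix your pools and blur the very differences you want to find.

Even for an enhancer project, try assigning types from gene activity. Count fragments within gene bodies extended 2 kb upstream, treating the multiome and your cells identically, including normalization. In Seurat bridge integration, derive the multiome's ATAC reduction from these counts, project your cells onto it and transfer the labels. Although the bridge accepts peaks, they are mostly zeros at single-cell level, and easing that sparsity seems to be worth more than the distal information you drop.

Then attach the labels to your original peak matrix, sum by type and mouse, and test the distal peaks. All your candidate enhancers are still there.

Evidence for the labelling advantage is slim and may not extend to gut, particularly to states separated mainly by enhancers. Predict held-out multiome cells from ATAC with each input, preferably holding out whole batches, and choose the lower error averaged over matched cell types.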